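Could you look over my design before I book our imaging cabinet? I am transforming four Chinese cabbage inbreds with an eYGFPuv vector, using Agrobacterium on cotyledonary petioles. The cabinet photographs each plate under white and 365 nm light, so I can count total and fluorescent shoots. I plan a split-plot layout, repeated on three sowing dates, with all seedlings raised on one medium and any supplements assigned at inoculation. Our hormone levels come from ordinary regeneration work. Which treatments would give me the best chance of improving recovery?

Assign your main treatment at sowing, by germinating half of each inbred's sterilised seed on 50 µM tenoxicam and half on matching solvent. This drug dampens plant immunity, and giving it to the seedlings can increase shoots after infection by something over a third. It offers no such benefit during co-cultivation or shoot induction, so a design that starts at inoculation would miss it.

1. Make inbred and germination medium your main-plot factors, with sowing dates as blocks. Use no tenoxicam after excision.
2. Make NAA the subplot factor, using your current concentration and several above it with cytokinin unchanged. Choose the winner from inoculated plates, because infection moves the optimum higher.
3. Aim for 50 explants per combination on each date, taking fewer inbreds at once if necessary. Add uninfected plates, since infection alone may halve the yield.
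4. Give each freshly cut petiole a dip of about two seconds in bacteria at an OD600 of 0.2, followed by three dark days at 23 °C.
5. Transfer about ten explants to each plate of shoot medium, containing cytokinin, the assigned NAA, silver nitrate and an antibiotic to clear Agrobacterium. Grow them at 25 °C under a 14-hour day. Your cabinet identifies positives, so omit kanamycin and hygromycin, which would cost more shoots.
6. Photograph at 25–30 days. Report both total shoots and fluorescent shoots divided by explants plated.
7. Root and genotype the fluorescent shoots, labelling them by explant because those from one petiole may be a single event.

Read the response separately for each inbred. The evidence covers only one dose and is not extensive, the culture settings are merely serviceable, and more shoots do not guarantee proportionally more independent lines. If you try other supplements, test each at germination, co-cultivation and shoot induction separately before discarding it.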